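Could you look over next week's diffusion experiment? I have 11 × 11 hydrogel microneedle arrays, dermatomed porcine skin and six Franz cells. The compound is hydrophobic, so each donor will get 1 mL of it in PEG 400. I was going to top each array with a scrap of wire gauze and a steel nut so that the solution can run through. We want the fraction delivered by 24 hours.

Replace the gauze and nut with a rigid open grid gripped by the cell clamp. Loose weights can let needles escape before skin moisture swells them, and PEG 400 will not swell them, leaving you with empty receivers.

Put a spacer ring, initially 0.5 mm thick, on the skin to allow expansion. Press the array in within it for 30 seconds, add the grid and donor, clamp the stack, and then pour in your solution. The spacing is not widely validated, so check in a pilot that your needles end up swollen and embedded.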